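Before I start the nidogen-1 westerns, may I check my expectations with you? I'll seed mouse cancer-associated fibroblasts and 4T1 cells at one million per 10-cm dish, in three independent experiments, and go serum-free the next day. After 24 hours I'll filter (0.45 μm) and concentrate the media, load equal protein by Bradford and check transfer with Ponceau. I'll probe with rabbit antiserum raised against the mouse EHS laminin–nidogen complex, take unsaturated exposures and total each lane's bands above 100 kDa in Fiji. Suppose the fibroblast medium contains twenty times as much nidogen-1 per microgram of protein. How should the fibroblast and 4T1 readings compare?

Equal loading and unsaturated exposures should let the signal follow the amount of antigen, so the question is what this serum sees. It was raised against the whole laminin–nidogen complex, so I'd expect antibodies to laminin as well. On a reducing gel, nidogen-1 runs near 150 kDa, laminin β1 and γ1 near 200 kDa, and α1 near 400 kDa. Your total includes them all.

Could the laminin be negligible? I doubt it, because both cell types secrete laminins, and β1 and γ1 are shared by several isoforms. As a rough illustration, if nidogen contributes 1 unit for 4T1 and 20 for fibroblasts, and laminin adds 10 to each, you'd read 30 against 11, under threefold. If 4T1 secretes much more laminin, the order could even reverse.

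To recover the nidogen difference, quantify the 150 kDa band alone and confirm it with a nidogen-1-specific antibody. As planned, your readings will measure laminin plus nidogen, and will probably differ by much less than twentyfold.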